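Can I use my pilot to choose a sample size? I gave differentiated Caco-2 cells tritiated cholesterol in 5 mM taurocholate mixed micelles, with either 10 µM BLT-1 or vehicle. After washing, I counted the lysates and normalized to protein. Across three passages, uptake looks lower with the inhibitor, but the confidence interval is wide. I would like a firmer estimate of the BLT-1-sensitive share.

Most people would run a power calculation and add independent passages, and that is right here. Extra replicates are futile when the probe hides SR-BI activity, as 22-NBD-cholesterol can in micelle-fed Caco-2 cells. It stays around vehicle level under BLT-1 while 21-methylpyrenyl-cholesterol drops by over 60%. Reports on NBD conflict, so anyone using it should validate it locally, even as a passive control.

Your tritiated cholesterol already depends on its carrier. Take the standard deviation of the within-passage differences, choose the smallest effect you care about, and power a paired comparison.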